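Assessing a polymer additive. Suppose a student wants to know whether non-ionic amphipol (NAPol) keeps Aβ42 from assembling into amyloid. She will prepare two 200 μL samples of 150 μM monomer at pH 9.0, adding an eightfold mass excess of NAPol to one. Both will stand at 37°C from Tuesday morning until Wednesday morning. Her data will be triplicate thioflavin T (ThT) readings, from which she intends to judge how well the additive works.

Under these conditions ThT rises only slightly even though fibrils form abundantly, so she must image the samples before calling either fibril-free. She should dilute each to 15 μM, adsorb 5 μL to a glow-discharged carbon grid for one minute, stain for one minute with 0.75% uranyl formate, and compare several fields in the electron microscope.

Is this sure to settle her question? Only in part. Microscopy does reveal the fibrils that the fluorescence would lead her to miss. It cannot tell her how much peptide they contain, so a real reduction remains possible.

For the amount, pelleting is worth trying, but it is not guaranteed to work and has not been validated for this mixture. She must first show that, in NAPol, preformed fibrils sediment and fresh monomer does not. Once the control plateaus, she can centrifuge both samples and subtract supernatant from total peptide, measured by HPLC.

She should report fibril presence from the images, and claim partial inhibition only if a dye-free measurement shows less aggregated peptide.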